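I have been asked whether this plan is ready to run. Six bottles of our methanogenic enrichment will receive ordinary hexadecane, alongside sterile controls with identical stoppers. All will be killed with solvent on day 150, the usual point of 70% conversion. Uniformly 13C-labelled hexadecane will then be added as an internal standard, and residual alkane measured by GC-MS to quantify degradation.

Most people would worry about alkane soaking into the stoppers, but the sterile controls account for that.

What catches my eye is a date from routine records in a plan involving an unfamiliar substrate. Anything that runs behind such a date can be mistaken for a failure. Certain mouse marrow progenitors look barren at the customary one-week harvest, though their immune-cell output peaks after two weeks. Likewise, methanogenic cultures can consume fully labelled hexadecane many weeks late, for unknown reasons, which is why isotope probing harvests are matched by conversion.

For that to matter, though, living cells must be growing on the label. Here it arrives after they are dead, and they will have grown on exactly the substrate behind our records. I'll approve the plan: stop every bottle on day 150, add equal amounts of standard, and compare residual hexadecane with the sterile controls.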